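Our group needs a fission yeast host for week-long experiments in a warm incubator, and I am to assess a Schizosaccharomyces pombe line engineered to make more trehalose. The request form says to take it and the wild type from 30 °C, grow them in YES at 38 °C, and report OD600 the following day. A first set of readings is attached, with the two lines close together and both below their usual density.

Cells that have just left their normal temperature can grow alike for a day or two even when one strain is better suited to lasting heat. Material carried over from the cooler culture may be responsible. Either way, the form asks for a measurement at the very time I could miss the property we need.

I'll replace it with a week of daily subcultures at 38 °C. Five colonies from each line will give me independent lineages. Each starts at OD600 0.1, gets measured 24 hours later, and goes back to 0.1 in new YES. For 20 mL, I divide 2 by the reading to get the millilitres to transfer.

I don't know that S. pombe shows this delay, since the sparse support for it is from budding yeast. Charting all seven passages will let me check, and I'll add days if either line has yet to flatten out. My recommendation will rest on the stable densities, with each lineage's last three readings averaged and the two groups compared by a two-sided Welch's t-test.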